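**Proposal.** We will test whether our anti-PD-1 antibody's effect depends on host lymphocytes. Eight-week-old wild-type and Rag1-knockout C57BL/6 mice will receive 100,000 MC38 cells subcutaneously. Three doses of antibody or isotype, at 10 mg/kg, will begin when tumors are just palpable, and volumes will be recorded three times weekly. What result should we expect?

**Review.** This compares a deficient host with a normal one on an easy challenge, which can mislead when the deficient host has enough left to cope. Mice with under a fifth of their T cells can still respond to anti-PD-1 against just-palpable MC38, apparently because the survivors suffice.

That requires survivors, however, and Rag1 knockouts make no mature T or B cells. Expect slower growth with antibody in wild-type mice and essentially no benefit in knockouts, each judged against its own isotype arm. MC38 responsiveness varies among laboratories, so confirm the wild-type benefit in the arms already planned. Run the experiment as written, with antibody alone from first palpation.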